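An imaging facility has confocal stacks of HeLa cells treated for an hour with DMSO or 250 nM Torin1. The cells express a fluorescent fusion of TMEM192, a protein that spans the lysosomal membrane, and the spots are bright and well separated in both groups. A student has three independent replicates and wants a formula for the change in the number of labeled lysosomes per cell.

A spot is counted when an organelle carries enough label to cross the detection threshold. If a cell has N such organelles and each is detected with probability p, its expected count is C = N × p. The ratio between conditions is therefore:

C(drug)/C(vehicle) = [N(drug)/N(vehicle)] × [p(drug)/p(vehicle)].

The last factor matters when the label is recruited from the cytosol through the Rags. With SPG15, for example, Torin1 traps mTORC1 on lysosomes and the label leaves, possibly through competition. Then p falls, and spots vanish although the organelles remain.

TMEM192 is embedded in the bilayer and needs no Rag-dependent recruitment, so retained mTORC1 has no docking step to block. Since the spots are also bright and resolved in both groups, p can be taken as equal, and it cancels.

The usual estimator follows. Apply the same threshold to every stack, average the counts over all cells, and divide the Torin1 mean by the DMSO mean for each replicate. Report those three ratios and their spread as the relative number of labeled lysosomes.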